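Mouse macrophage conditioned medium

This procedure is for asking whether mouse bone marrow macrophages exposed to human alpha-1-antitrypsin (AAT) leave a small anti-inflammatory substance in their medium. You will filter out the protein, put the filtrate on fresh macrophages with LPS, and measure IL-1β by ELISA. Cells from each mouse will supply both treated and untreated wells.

1. Order Zemaira, exchange it into PBS and keep oxidants away. With human peripheral blood mononuclear cells (PBMCs), native Zemaira yields inhibitory filtrate, while oxidized Zemaira, Prolastin, recombinant and affinity-purified AAT yield no detectable activity. Its free Cys232 probably matters, but thiol content cannot qualify a substitute.
2. Run healthy human PBMCs alongside. The effect is known in those cells and needs checking in mice.
3. Treat cells with 4 mg/ml AAT in serum-free RPMI for 30 minutes, then filter at 3 kDa, because intact AAT itself lowers IL-1β.
4. Also filter medium from PBS-treated cells for a baseline, and AAT incubated without cells to reveal carryover.
5. Give fresh cells each filtrate with 1 µg/ml LPS for six hours. Confirm that mouse baseline wells release measurable IL-1β, since LPS alone often elicits little from these macrophages.
6. Correct any carryover first. If the human cells show no suppression, troubleshoot the assay and lot. Continue in mice if release falls below baseline, beyond replicate scatter, across several animals.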